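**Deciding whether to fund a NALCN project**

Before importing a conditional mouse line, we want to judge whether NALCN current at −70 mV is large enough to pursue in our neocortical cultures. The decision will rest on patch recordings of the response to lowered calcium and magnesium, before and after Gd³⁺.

1. Record between −100 and −50 mV in TTX. The Gd³⁺-sensitive response reverses near −60 mV, so small resting currents cannot justify abandoning the project.
2. Subtract the low-minus-normal response in Gd³⁺ from that without, to isolate the blocked part.
3. If it reverses well below zero, multiply its −100 mV value by 0.7 to match resting driving force. This assumes pure, ohmic NALCN and may overestimate or underestimate.
4. Check for a conductance plateau at the most negative steps, since otherwise the estimate is unresolved.
5. Confirm identity by knockdown, and decide on funding only then.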